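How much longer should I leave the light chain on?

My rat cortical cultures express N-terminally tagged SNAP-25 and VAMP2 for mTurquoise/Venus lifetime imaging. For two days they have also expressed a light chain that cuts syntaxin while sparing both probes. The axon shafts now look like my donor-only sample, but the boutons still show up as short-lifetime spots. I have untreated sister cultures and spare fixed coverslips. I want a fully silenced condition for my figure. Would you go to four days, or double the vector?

You probably need neither, because this is how successful cleavage looks. Your blank shafts indicate that fusion has stopped and the old cis complexes have cleared. SNAP-25 and VAMP2 can nevertheless stay close together in boutons without syntaxin. FRET detects that proximity whether or not the pair can drive fusion.

Check the size of what remains. Extract A1, the normalised fast amplitude, from a biexponential fit with incomplete decay accounted for. In untreated sisters at the same near-endogenous acceptor level, subtract each neighbouring shaft's A1 from its bouton's, using shaft without docked vesicles. Your treated boutons should lie around that difference or slightly above, roughly 10–15% bound.

Then stain the spare coverslips for intact syntaxin, and run a syntaxin/syntaxin pair in uncleaved cells, where negligible binding argues against crowding. If these checks pass, keep your protocol and show the spots as association that survives cleavage. Do not label them release-ready or treat them as zero. Binary complexes promoted by the active zone are the likely explanation, although tethering may contribute.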